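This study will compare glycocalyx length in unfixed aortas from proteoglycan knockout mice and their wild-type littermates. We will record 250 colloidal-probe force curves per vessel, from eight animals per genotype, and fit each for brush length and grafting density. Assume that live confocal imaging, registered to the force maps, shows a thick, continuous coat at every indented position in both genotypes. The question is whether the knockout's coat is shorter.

The confocal images place an intact coat under every indentation in both genotypes. That matters because pooled fits mislead when some curves land on depleted patches, which return short lengths and high deep moduli. A group with more of those patches then seems to have a thinner coat, even if its covered regions are unchanged. Here no such positions enter the data, so a difference in mean length cannot come from mixing them in.

We will therefore follow the ordinary analysis. For each curve, force F will be fitted against probe-to-cell separation h using F = 50k_BT R N^(3/2) L exp(−2πh/L), over 0.2 < h/L < 0.9. Here k_BT is thermal energy, R is probe radius, N is grafting density and L is brush length. Curves will be excluded only for technical faults, such as an unstable baseline, under identical rules for both genotypes.

All remaining fits will be pooled within each mouse. We will compare the eight animal means per genotype and report the difference, with its confidence interval, as a difference in glycocalyx length.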